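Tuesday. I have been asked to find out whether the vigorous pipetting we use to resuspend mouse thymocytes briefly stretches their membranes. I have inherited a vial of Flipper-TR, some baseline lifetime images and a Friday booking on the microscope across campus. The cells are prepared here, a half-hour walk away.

A quick live comparison could wrongly clear the pipetting, because the cells may relax while I walk. Lifetime differences can outlast fixation, so I'll stain them alive, pipette, and immediately fix at my bench in 4% paraformaldehyde for 15 minutes at room temperature. Unpipetted cells and cells rested for ten minutes get identical fixation, and I'll compare relative lifetimes. I can't assume this works in thymocytes, so I'll also fix cells in normal PBS and while swollen in half-strength PBS. If swelling doesn't read higher, I can't trust a negative.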